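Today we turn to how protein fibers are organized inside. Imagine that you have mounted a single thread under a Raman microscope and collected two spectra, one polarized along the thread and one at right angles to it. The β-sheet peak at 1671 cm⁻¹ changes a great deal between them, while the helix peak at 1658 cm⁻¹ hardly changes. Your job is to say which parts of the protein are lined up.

You may want to answer that the sheets are aligned and the helices are random. But two kinds of helix share that peak. Define P as parallel height minus perpendicular height, divided by their sum. For perfectly axial α-helices, the calculated amide I value is about +0.7. For 3₁-helices it is about −0.7. Mix comparable signals and you get zero, even with every helix aligned.

So you need bands that do not cancel at the same composition. Fit the two spectra together from 1150 to 1750 cm⁻¹, keeping their relative intensities and sharing peak positions, widths and shapes. Work out P near 1266, 1241 and 1416 cm⁻¹, with error bars from replicates and refits.

If 1266 and 1416 are clearly polarized while amide I is flat, the helices are oriented, and both kinds are probably present. Treat 1241 only as support, since aligned sheets make it positive too. Randomness is a fair reading only when all these bands sit tightly around zero. The evidence for cancellation in real fibers is still thin, so run this check on your own thread before assuming either answer.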